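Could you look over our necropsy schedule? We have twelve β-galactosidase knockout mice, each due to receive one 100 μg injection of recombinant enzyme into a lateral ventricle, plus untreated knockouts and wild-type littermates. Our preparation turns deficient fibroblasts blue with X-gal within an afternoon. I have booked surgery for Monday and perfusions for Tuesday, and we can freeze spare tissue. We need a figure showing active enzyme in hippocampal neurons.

Move the perfusions to Wednesday at the earliest. On Tuesday, expect staining mainly around vessels, because hippocampal neurons take about two days to become positive. Your fibroblasts are bathed in enzyme, so their speed does not predict arrival through brain tissue.

1. Collect eight treated mice at 48 hours.
2. Collect the other four at 72 to 96 hours in case arrival is slower. This window is an extrapolation, as timing evidence is thin and the peak is unknown.
3. Estimate the activity left after waiting as 2^(−t/H), where t is elapsed time and H is intracellular half-life. The fibroblast value of about nine days leaves roughly three quarters after four days, though neurons may differ.
4. Score CA3 and other neuronal layers separately from vessels, using wild types for the expected pattern and untreated knockouts for background.
5. If only vessels stain, collect later before changing the dose.
6. Run a Western blot on the frozen tissue. A predominant band about 20 kDa below the precursor supports lysosomal delivery, without identifying the cell type.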